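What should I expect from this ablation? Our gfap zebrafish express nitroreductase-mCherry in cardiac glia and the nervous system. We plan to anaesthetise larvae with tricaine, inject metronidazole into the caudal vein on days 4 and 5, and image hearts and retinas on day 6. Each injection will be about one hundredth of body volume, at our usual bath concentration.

Best answer: Your dose enters just upstream of its target. Whatever lies first in a stream can meet a concentrated pulse, while distant sites receive only the mixed remainder, so an average may describe the first stop badly.

Dividing by body volume gives you a hundredfold dilution and predicts failure. But the caudal vein drains to the heart, which probably gets the bolus before it disperses. Nor does the drug's ability to enter nervous tissue mean that a lethal amount arrives there. Either argument could make you drop a workable experiment.

Expect a clear cardiac decrease and little retinal change, because this route can provide selectivity that gfap lacks. The percentage loss needs a pilot. Start with about eight larvae per group, including vehicle-injected controls. Subtract background, then calculate 1 − treated mean / vehicle mean for each organ. If both lose signal, reduce the dose.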